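Glancing at a blot of purified mitochondria, I might conclude that flies without parkin accumulate hardly any phosphorylated ubiquitin, a damage signal. Whole-fly extracts show plenty. It sits on enlarged, ruptured mitochondria that probably get lost during purification.

I could misread a biofilm assay just as easily. Equal colour in ethanol extracts of stained bacteria suggests equal staining, yet treated films may still hold extra dye, which acetic acid releases. Both errors come from treating the recovered portion as a fair sample when recovery is selective.

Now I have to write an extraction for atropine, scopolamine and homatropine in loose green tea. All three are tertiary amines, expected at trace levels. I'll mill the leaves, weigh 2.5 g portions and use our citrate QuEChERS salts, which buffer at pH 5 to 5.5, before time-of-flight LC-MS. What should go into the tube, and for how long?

My recovery would be selective too if I made two layers and collected one, since whatever favours the other goes uncounted. Habit says to wet dry leaves before adding acetonitrile. The acetonitrile would then be my purified mitochondria or ethanol extract, and the water my leftovers. These amines are charged at that pH, so the water would probably keep a good share, and I might call a contaminated tea negative.

Hydrating spiked tea is known to cut their signals markedly. As with the flies, my first move is to avoid the separation, instead of chasing the remainder with a second extraction. I'll add labelled standards and 20 mL of acetonitrile to the dry powder, vortex for a minute and shake for 30 minutes. Then come 1.6 g of salts and five minutes at 3,600 × g. Water goes into the method only if my own wet-versus-dry comparison, using equal acetonitrile volumes and raw areas, supports it.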